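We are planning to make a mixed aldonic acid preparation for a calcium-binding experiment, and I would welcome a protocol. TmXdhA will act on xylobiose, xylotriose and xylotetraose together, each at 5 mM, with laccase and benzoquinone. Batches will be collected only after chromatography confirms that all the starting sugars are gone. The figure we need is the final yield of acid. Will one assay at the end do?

Yes, an endpoint assay is enough. TmXdhA does favor longer xylo-oligosaccharides in a mixture more strongly than its kinetic constants suggest, and anyone stopping partway or asking which sugar goes first needs a time course of that mixture. You are collecting after confirmed complete conversion and want only the yield. The order of oxidation does not change the products you finish with.

1. Make up three 250 µL reactions, each containing 5 mM of each sugar and 0.2 mM benzoquinone in 10 mM ammonium acetate at pH 5.5. Keep some starting solution so you can verify how much sugar went in.

2. Add 3.75 mU TmXdhA and 11.25 mU laccase to each. Laccase reoxidizes the spent electron acceptor, allowing a small amount of benzoquinone to serve the whole reaction.

3. Incubate at 30 °C and 400 rpm. A reasonable time for your completion check is 24 hours.

4. Run that check by hydrophilic interaction chromatography with evaporative light scattering detection, calibrated for the sugars and their acids. Avoid judging completion from mass spectrometry peak ratios, which make conversion look higher than it is. If any sugar remains, continue the incubation, with fresh enzymes if needed, and check again.

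5. Once the sugars are gone, collect the batch and record its volume. The chromatogram that confirms completion can also supply the acid concentrations.

6. Calculate percentage yield as 100 times the total moles of acid divided by the total moles of starting sugar, allowing for any aliquots removed. Each reaction starts with 1.25 µmol of each sugar, so the theoretical total is 3.75 µmol of acid.

You can leave out early sampling and separate reactions for each sugar. Report the mean endpoint yield with its standard deviation, and take the preparation forward.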